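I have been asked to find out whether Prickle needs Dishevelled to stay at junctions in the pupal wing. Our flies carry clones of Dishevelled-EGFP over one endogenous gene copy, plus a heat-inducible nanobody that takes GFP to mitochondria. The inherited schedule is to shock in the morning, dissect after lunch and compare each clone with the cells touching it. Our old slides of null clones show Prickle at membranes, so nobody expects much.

That schedule could give me a false negative. Pulling away the tagged pool can break up complexes despite the endogenous copy, and freed Prickle can be back at membranes within an hour. The null slides cannot predict this, perhaps because that tissue had time to adapt.

The clock matters most. I will shock for 90 minutes at 38°C, fix the first wings at once and take more hourly. Heat-only, nanobody-only and unshocked pupae will run alongside.

The touching cells are my other problem, since release can travel distally into cells with no EGFP. I will place a circle of constant size in each cell's cytoplasm, clear of membranes, and read Prickle outward from the proximal and distal clone edges separately. After averaging per wing, I will take my reference where the profile settles to baseline.

I also want the same treatment in a null background, a stain showing where untagged Dishevelled goes, and confirmation by protease cleavage. If Prickle returns, I will score its polarity separately before calling that recovery.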